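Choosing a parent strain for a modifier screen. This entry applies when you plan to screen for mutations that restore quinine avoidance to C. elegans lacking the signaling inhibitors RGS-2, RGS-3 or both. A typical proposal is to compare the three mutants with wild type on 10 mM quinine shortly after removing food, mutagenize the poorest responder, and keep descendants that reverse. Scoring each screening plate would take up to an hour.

1. **Measure recovery before choosing a parent.** Test all three mutants and wild type with 1 and 10 mM quinine at 10, 30, 45 and 60 minutes off food. In C. elegans, the single mutants avoid 10 mM poorly at 10 minutes, but by 30 avoid it normally and are hypersensitive to 1 mM. The double becomes equally hypersensitive at about 45 minutes and avoids 10 mM normally at about 60. An hour of screening would therefore collect worms that recovered unaided.

2. **Score consistently.** Start with well-fed young adults, place a drop ahead of each advancing worm, and count reversals within four seconds of contact. Use at least 40 fresh animals per condition across three days to cover daily variation, with buffer controls for background reversals.

3. **Read both doses together.** The dilute dose exposes the later hypersensitivity, showing that the parent can still detect quinine.

4. **Set the screening window from the curves.** Choose a parent and interval with a clear deficit, and transfer batches small enough to finish within that interval.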